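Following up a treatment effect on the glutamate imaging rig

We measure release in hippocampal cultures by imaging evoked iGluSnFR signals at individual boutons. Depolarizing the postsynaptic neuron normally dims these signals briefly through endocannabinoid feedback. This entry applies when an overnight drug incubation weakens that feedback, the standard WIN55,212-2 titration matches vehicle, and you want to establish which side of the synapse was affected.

1. Leave the site unassigned. WIN's high efficacy can preserve its whole curve despite badly impaired CB1, probably through receptor reserve.
2. Titrate 2-AG (0.1–10 µM) on treated and control coverslips, because supplying it bypasses synthesis.
3. Titrate THC (0.01–1 µM), because partial agonists reveal losses sooner. Stimulate at 0.1 Hz, as faster rates weaken their inhibition.
4. Compare EC50s and maxima. Weaker responses to both indicate impaired CB1 signaling, while normal responses suggest deficient supply.
5. Verify the pattern on this rig, because findings differ among labs.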